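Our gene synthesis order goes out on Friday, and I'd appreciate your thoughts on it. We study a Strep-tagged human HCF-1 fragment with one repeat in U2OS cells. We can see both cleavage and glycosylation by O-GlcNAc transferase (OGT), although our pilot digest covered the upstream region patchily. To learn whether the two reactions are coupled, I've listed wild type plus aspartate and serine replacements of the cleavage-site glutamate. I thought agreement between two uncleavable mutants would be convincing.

Those two mutants could agree and both mislead you. The glutamate loosens the repeat's hold on OGT carrying UDP-GlcNAc, so replacing it, even with aspartate, leaves an uncleavable site that probably ties up the enzyme. Upstream glycosylation then falls for a reason other than the missing cut. I would revise the work as follows.

1. Most importantly, add a docking mutant as your principal control. Order alanine at the repeat's threonine positions 17, 19, 21 and 22, and leave the position 10 glutamate alone. This prevents cleavage, while OGT still reaches the upstream region independently.

2. Add a complete repeat deletion for confirmation. Retain one glutamate replacement purely to look for trapping.

3. Address the patchy coverage before Friday. Regions rich in serine and threonine may need engineered lysines for trypsin. Write them into every construct, then check against your original fragment that they disturb neither cutting nor overall glycosylation.

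4. When the plasmids arrive, verify that each mutant is uncleaved. Run OGT pull-downs containing UDP-GlcNAc, since the glutamate mutant's stronger binding is masked in UDP or plain buffer.

5. Resolve wild type into precursor and product, and analyze each by LC-MS/MS along with the mutants. Using one common upstream peptide, calculate glycoform share = glycoform signal / (unmodified signal + all glycoform signals).

6. Judge the set as a whole. Similar shares in precursor, product, docking mutant and deletion argue against coupling. A loss restricted to the glutamate replacement comes from the mutation. A shift in both docking mutant and deletion needs follow-up, because it could arise from reduced recruitment as well as absent cleavage.

Budget for independent repeats to establish your own noise level. The existing evidence rests mainly on one peptide with little replication, and sequestration has not been shown directly in cells.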